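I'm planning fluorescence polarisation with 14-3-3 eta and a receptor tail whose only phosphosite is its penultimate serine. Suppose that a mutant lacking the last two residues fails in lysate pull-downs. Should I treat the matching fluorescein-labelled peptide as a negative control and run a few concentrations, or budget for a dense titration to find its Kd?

**Best answer:** You are predicting a purified interaction from a cellular failure, which can mislead when one edit damages both a binding site and the step that prepares it. For that to happen, there must be a prepared form that still binds.

Deleting only the final residue of a 14-3-3 motif is such a case. It impairs phosphorylation and looks dead in cells, yet with the phosphate supplied, binding can be just 3- to 23-fold weaker. That mutant needs a Kd estimate scaled from its parent and a separate phosphorylation measurement.

Your truncation, however, takes away the serine itself. No phosphorylated form exists, whether a cell or a synthesiser makes the tail, so there is no retained phosphate-dependent binding to uncover. Take your first option. Run about 10 nM peptide at a few protein concentrations as the negative control, and save the dense titration for the parent phosphopeptide.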